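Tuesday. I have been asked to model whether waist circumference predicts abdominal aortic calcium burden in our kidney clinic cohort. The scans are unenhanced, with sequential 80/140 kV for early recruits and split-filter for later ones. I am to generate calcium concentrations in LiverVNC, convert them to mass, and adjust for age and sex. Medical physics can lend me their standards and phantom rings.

My predictor is body size, and the software's iodine correction also depends on body size. Since it overcompensates for calcium, I could manufacture an association or hide one.

Can I predict the sign? Not before measuring, because widening the body can push the dual-energy ratio up for sequential scans and down for split-filter scans. With defaults, I would expect early recruits to keep residual plaque brightness and lose around a fifth of their calcium estimate. Later recruits could saturate in either direction, which no protocol covariate would repair. I have little assurance that those magnitudes transfer to our scanner.

So I will borrow rings spanning our waists and scan several calcium concentrations in both modes. Each slope of low-energy on high-energy HU gives me a ratio. I will process everyone with the iodine beam-hardening correction off, their size and mode's ratio, background-matched basis materials, and a corresponding calibration from enhancement to mg/ml.

The regression can start once subtracted standards sit near the calcium-free one in every ring, without drifting as concentration increases.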